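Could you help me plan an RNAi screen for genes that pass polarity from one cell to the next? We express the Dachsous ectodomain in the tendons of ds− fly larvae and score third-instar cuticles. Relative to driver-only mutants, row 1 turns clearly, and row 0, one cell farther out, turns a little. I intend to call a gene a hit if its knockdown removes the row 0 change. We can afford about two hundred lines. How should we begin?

Most people would order the lines straight away, but row 0 can shift even when Ds cannot signal, so you could end up screening a side effect.

First, express that ectodomain in ft− larvae, which lack its partner, and raise driver-only ft− larvae as their baseline. Score blind and estimate (expressing ds− minus its baseline) minus (expressing ft− minus its baseline), with confidence intervals across larvae. This assumes comparable side effects in both mutants. Screen only if rows 0 and 1 both retain a shift toward the tendon. Weak relay remains possible, but it has not been established.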